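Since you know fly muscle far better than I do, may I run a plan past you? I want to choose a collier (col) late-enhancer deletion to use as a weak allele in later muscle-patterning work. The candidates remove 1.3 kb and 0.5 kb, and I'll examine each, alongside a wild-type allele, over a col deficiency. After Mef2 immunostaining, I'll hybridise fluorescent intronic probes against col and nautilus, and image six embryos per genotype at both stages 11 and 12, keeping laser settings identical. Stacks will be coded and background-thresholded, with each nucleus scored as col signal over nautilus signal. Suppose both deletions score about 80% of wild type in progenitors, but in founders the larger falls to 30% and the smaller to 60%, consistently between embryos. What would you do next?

Let's start with what the ratio measures. Intronic probes report nascent transcription, and each genotype has one col copy over the same deficiency, so we are comparing alleles fairly. A small loss in progenitors followed by a larger loss in founders also fits a handover from early to late enhancer control.

Our denominator deserves a look, because nautilus is itself a regulated muscle gene. It may change between stages, but we compare each deletion with wild type at the same stage, so a shared change cancels. Could the deletions alter it? To produce 60% and 30% with col unchanged, nautilus would have to rise about 1.7-fold and 3.3-fold. The deletions act in cis on col, and early Col expression should be largely preserved, so such a rise is unlikely. If reduced Col lowered nautilus, we would be somewhat underestimating the defects, with the ranking probably intact. A glance at the raw nautilus intensities in our existing stacks will cover this.

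The other question is how transcription translates into function. Col helps maintain its own expression in the DA3 muscle, so a founder at 60% could recover or fall further. That could change how often a muscle is abnormal, but it gives us little reason to expect the alleles to swap order.

So we would accept an allelic series and take the 0.5 kb deletion forward as the weak allele, keeping the 1.3 kb deletion as the stronger comparator. Next we would stain for Col protein at stages 13 to 15, then score DA3 shape, orientation and attachment sites per hemisegment at stage 16, using myosin or phalloidin, both over the deficiency and in homozygotes. We want a reproducible partial defect that can be enhanced or suppressed. If the smaller deletion proves almost normal, the larger one becomes our working hypomorph.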